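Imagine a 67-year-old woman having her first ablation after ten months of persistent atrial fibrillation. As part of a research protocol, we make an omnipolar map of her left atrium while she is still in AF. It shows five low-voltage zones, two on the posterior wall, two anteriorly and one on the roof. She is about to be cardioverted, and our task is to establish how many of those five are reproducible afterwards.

The customary move is to remap in sinus rhythm or at 600 ms and call whatever disappears artefact, but that changes her atrial rate along with her rhythm. Some myocardium conducts well when it has time to recover, yet conducts slowly and gives small signals when it does not. This matters a great deal. As a rough guide, expect about nine in ten of the vanished zones to come back when you pace quickly.

So give her two references before any ablation. Make a complete bipolar map at 600 ms, then another at 250 ms, in that order because the second may set off AF again. Pace the proximal coronary sinus for both, and change neither catheter nor settings. Take only beats with one-to-one capture, and pause if her pressure sags. Should she not manage 250 ms, note the shortest interval she tolerates and analyse her separately, since you may miss zones.

Collect all three maps at comparable density, and link points within 3 mm of each other along the wall. On each map, under 0.5 mV is low and under 0.2 mV is very low.

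Now take her zones in turn. Is this one low at 600 ms? Then it is fixed. Is it normal there but low at 250? Then it is functional. Is it normal at both? Then it is unconfirmed. If it looks normal at 600 and you have no fast map, you can only call it indeterminate. Report each count, then add fixed to functional and divide by the number assessed at both rates.

Check your work. Her AF voltages should agree better with the fast map. Vary the overlap needed for a match, try another pacing site, and look for disproportionate conduction slowing at functional sites.

Finally, these expectations may not hold in paroxysmal AF, after earlier ablation or with bipolar AF maps. A reproduced zone is not proven fibrosis, and the benefit of ablating it is unestablished.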